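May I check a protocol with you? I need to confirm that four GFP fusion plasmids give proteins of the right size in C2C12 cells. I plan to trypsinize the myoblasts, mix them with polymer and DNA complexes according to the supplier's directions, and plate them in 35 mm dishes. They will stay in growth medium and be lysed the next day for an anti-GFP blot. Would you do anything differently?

Most people would start with the supplier's suspension protocol, and here that is the right choice. The concern with it arises when C2C12 cells have to become myotubes. Polymer transfection in suspension can then leave cultures that look poorly differentiated and express weakly, so attached, nearly confluent cells are the better start. Your cells will be lysed from growth medium the next day, while they are still myoblasts. How well they would have fused has no bearing on your blot.

I would carry it out like this.

1. Begin with healthy, actively growing cultures that have not become confluent.
2. Label a dish for each of the four plasmids, one for a GFP plasmid that you know expresses, and one for untransfected cells.
3. Make the complexes with the DNA amount, reagent ratio, diluent and waiting time that the supplier specifies. Time this so that they are fresh when the cells are ready.
4. Trypsinize the myoblasts, neutralize the trypsin, count them, and collect the recommended number for each dish.
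5. Mix the cells gently with the complexes, incubate as directed, and plate them in warm growth medium. Change the medium afterward if the directions call for it.
6. The next day, check attachment and fluorescence. Rinse with cold DPBS and lyse in buffer containing protease inhibitors.
7. Load equal amounts of total protein beside a size ladder and probe for GFP. Each fusion should run near the mass of its partner plus about 27 kDa.

The known GFP plasmid will tell you whether delivery and detection worked, and the untransfected lane will reveal nonspecific bands. If the positive control is strong and one fusion is missing, examine that construct first. You need no differentiation controls for this question, so go ahead with the suspension transfection as planned.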